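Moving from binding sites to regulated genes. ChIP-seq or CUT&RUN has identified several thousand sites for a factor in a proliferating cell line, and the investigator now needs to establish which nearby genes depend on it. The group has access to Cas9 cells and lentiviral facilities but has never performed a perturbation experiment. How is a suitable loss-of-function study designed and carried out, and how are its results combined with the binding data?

I would knock out the factor and run early RNA-seq. Clone three guides targeting early shared exons or the DNA-binding domain, plus two intergenic controls, into lentiGuide-Puro. Transduce Cas9 cells in three independent replicates at 30 to 50% infection, selecting from 24 hours with pretitrated puromycin. Harvest around day 4, confirm protein loss, and sequence 25 million reads per sample. Even a non-essential factor's signature can fade by day 7, perhaps through overgrowth or compensation. This doesn't hold everywhere, so pilot days 3, 4, 5 and 7.

Analyse with DESeq2, requiring 5% FDR and agreement between guides. Link peaks to promoters and enhancers within about 50 kb, then test whether bound genes respond more often than expression-matched unbound genes. Bound, responsive genes are candidate direct targets; expect most bound genes not to change.

If the factor is essential, sort on day 2 using a fluorescent guide vector, or use a degron with nascent RNA sequencing. Validate key enhancers with CRISPRi.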